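Hydrogen peroxide is added to purified proteins to join pairs of cysteines into disulfide bonds. Surface pairs react readily, but buried ones can stay mostly unjoined for days, probably because the fold excludes the oxidant.

Antibodies stain cells inside nematode larvae only after the cuticle is partly digested. For unknown reasons, some strains need much longer digestion, and otherwise look negative. In both cases, an unreached target can pass for an unresponsive one.

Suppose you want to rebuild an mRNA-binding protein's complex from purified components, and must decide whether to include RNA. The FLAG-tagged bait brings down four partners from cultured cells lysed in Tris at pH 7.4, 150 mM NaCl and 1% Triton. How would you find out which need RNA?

Any test that destroys a link inside an assembly depends on reaching it.

| Agent | Target | Likely obstacle |
|---|---|---|
| Peroxide | Cysteines | Protein fold |
| Antibody | Internal cells | Cuticle |
| RNase | Bridging RNA | Packed proteins |

A sheltered bridge would survive, and you would wrongly omit RNA.

Some mRNA-protein particles resist even 100 µg/mL RNase A at 150 mM NaCl, yet yield at higher salt, probably by loosening. Digest at 150, 450 and 600 mM before immunoprecipitating, with a no-RNase control at each. Compare partner-to-bait ratios within each pair, favouring the highest salt at which the control keeps the partner. If RNase reduces binding there, include RNA in the reconstitution.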